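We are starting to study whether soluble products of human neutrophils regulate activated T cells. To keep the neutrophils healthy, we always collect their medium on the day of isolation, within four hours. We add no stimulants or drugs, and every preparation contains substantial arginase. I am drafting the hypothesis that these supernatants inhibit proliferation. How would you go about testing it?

Your four-hour limit is what stands out, because it favors the opposite result. Within minutes, neutrophils release a small, still unidentified factor that boosts activated T cells. Suppression through arginine depletion takes roughly 48 to 72 hours of conditioning to take over. Your preparations could therefore raise proliferation severalfold, since the arginase assay reports potential activity and says little about how much arginine remains.

Rewrite the hypothesis as early enhancement followed by late suppression. Culture about 2.5 million neutrophils/ml with 150 µM arginine and dialyzed serum, and sample at half an hour and on days one, two and three. Give a duplicate series 1 mM nor-NOHA from the outset, and include drug-only and arginine-free wells. Measure arginine in every harvest.

After activating T cells for 48 hours, label with thymidine for 16 hours and normalize to that donor's activated medium control. The inhibited series shows the available stimulation, and its distance from the untreated series shows arginase's contribution.

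This timing has been characterized in just one laboratory. Repeat in complete serum, as the factor might supply something dialysis removes.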